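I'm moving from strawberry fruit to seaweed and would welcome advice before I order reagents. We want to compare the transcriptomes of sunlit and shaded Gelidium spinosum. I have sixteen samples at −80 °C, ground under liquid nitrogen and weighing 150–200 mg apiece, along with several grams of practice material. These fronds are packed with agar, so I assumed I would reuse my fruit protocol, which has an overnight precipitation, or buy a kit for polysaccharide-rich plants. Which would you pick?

I would buy an ordinary plant RNA kit with guanidine lysis and silica columns. Agar alone is no reason for either of your options. If your fruit protocol is CTAB with lithium chloride, it suits brown seaweeds, which are rich in phenolics and alginate. In Gelidium, expect the simple column to yield at least four times as much, give or take, and usually better integrity. Stopping RNases promptly and avoiding a long precipitation probably explain the difference. Specialist kits can also yield poorly, and phenol offers no clear gain.

1. Add lysis buffer while the powder is still frozen, and vortex for a minute.
2. Spin out the debris, add ethanol to the clear liquid as directed, and bind it to the column.
3. Wash, spin dry, elute in a small volume of water and digest the DNA.

This advice rests on few species, and season may matter, so extract three portions of one practice batch first. Proceed if you get enough RNA with a 28S/18S ratio of 1.0 or higher. Don't trust absorbance ratios below roughly 80 ng/µL.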